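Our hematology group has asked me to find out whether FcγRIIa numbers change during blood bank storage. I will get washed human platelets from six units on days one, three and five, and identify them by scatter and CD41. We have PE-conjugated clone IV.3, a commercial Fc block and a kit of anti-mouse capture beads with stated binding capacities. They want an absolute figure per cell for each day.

These counts arise when labeled antibody fills the available sites on a cell and its fluorescence is compared with beads of known capacity. Anything the antibody binds gets counted. At saturation, IV.3 can also bind FcγRIIb, so on cells carrying both receptors, such as basophils, I would add unlabeled aglycosylated 2B6 to every tube first. Reports of that cross-reaction vary between labs, and I would check it on B cells before such a job.

My cells are platelets, though, and they lack FcγRIIb. There is nothing for 2B6 to cover, so the ordinary stain is right.

I will titrate IV.3 to a plateau on both platelets and beads, and confirm that our Fc block does not compete with detection. On each day, I will stain cells and beads at the same concentration and fit log capacity against log fluorescence. Then I will convert the platelet signal and subtract the converted fluorescence-minus-one background. I will report antibody-binding sites per platelet, since bivalent binding can undercount receptors by up to twofold.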